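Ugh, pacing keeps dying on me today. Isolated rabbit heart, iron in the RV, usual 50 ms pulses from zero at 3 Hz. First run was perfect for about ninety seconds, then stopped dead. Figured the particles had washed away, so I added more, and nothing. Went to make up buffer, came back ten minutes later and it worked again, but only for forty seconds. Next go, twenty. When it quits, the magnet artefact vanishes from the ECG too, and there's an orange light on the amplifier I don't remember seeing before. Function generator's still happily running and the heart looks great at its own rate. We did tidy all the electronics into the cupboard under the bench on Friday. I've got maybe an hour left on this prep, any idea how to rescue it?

Your amplifier is almost certainly overheating in the cupboard and cutting out. The lost artefact means the coil current is stopping, so don't add more iron.

Pull the amplifier onto the open bench, away from buffer, and aim a fan at its vents. Give it a full ten to fifteen minutes with the drive off, keeping the heart warm, perfused and out of the draught.

Restart at the lowest current that captures, try 20 to 30 ms pulses, and take your essential recordings first, in 20 second runs with a minute's rest. Check that the current really is zero between pulses.

If the orange light returns while it's cool, power down and check the leads and coil resistance for a short. Otherwise, borrow an amplifier or finish with electrical pacing.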